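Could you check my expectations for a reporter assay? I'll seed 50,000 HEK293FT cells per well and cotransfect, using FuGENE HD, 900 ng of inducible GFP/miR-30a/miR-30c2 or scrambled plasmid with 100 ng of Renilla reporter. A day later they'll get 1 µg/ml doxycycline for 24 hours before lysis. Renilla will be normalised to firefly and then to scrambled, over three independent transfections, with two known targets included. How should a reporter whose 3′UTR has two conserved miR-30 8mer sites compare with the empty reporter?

Consider what a transfected cell experiences. It takes up complexes carrying both plasmids, with the microRNA construct in ninefold excess by mass, so nearly every cell making reporter should also be able to make miR-30. For the first day it accumulates Renilla with only endogenous miR-30 and any promoter leak restraining it. After doxycycline, it needs several hours to transcribe, process and load the new microRNAs, which then recognise both 8mer sites through their shared seed.

Some Renilla made before induction will remain at lysis. To hide repression, that older protein would have to dominate the signal, but expression is still strong on the second day and the older pool is turning over. It should soften the effect without erasing it.

The cell might also struggle to process so much hairpin, displacing other microRNAs. However, one day of induction leaves much of its existing, long-lived Argonaute-bound pool in place. Competition would also tend to relieve repression, so it is unlikely to mimic or cancel the direct action of two strong sites.

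You should therefore see lower normalised activity from the two-site reporter, as a rough estimate 0.5–0.8 of its scrambled value, while the empty reporter stays near 1. Your known targets should fall too, and GFP will confirm induction. I am assuming that firefly is encoded on the reporter plasmid and that your system supplies the Tet regulator. Mutating both seed matches would then establish that the repression runs through those sites.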